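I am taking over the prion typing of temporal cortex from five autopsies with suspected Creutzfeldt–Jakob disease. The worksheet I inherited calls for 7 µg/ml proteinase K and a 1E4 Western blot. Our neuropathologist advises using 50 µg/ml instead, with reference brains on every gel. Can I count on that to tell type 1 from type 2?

Yes, provided a band survives and the references read correctly. If I followed the worksheet, type 1 would show a band near 19 kDa, and I could mistake it for type 2. Mostly protease-sensitive abnormal protein can land there too. Above 25 µg/ml, the proper 21 kDa band dominates in type 1 and the sensitive signal fades. Perhaps 1E4 prefers a short fragment that extra enzyme destroys, though nobody has tested that idea. The higher dose works regardless.

So I'll incubate at 50 µg/ml, 37 °C, for an hour, and make a companion blot for 3F4. With loads and exposures equal, I need my type 1 reference at 21 kDa, my type 2 at 19 kDa and my non-CJD lane empty. Anything else means troubleshooting before I report. Then the dominant unglycosylated band decides each case.

The cost is that a diseased brain with protease-sensitive protein may come out blank. I'll reserve frozen sections for that possibility, leave such a case untyped, and look for abnormal protein by 3F4 histoblot beside non-CJD tissue, using 150 µg/ml thermolysin for an hour at 70 °C.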